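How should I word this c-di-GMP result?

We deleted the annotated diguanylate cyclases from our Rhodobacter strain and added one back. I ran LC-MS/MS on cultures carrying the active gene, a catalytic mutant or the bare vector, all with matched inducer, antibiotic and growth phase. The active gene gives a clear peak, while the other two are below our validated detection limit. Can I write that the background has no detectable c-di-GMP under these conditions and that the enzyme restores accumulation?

Yes, that wording is right, provided you state the detection limit. Trouble arises when a catalytic mutant is the only reference, because the dead protein can suppress a pool that the deletion strain would otherwise hold. Evidence for that is limited and varies between labs, so the way to check any host is to measure it with empty vector. You did, and it was also undetectable, so the mutant cannot be the reason your background reads low. Keep the words "under these conditions" and report the result as planned.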